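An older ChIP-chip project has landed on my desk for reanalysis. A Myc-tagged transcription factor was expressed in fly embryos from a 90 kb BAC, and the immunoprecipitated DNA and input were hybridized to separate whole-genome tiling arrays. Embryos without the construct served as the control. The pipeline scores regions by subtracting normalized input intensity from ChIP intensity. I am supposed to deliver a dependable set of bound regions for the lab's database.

I should exclude the BAC's entire source interval first, then recover regions one at a time. Probes detect transgene DNA just as they detect native DNA, so added copies can magnify the background left by subtraction. Control embryos lack those copies and cannot be trusted to cancel it.

I will map the clone's ends, remove all calls between them regardless of score, and build the motif from the others. A region returns only with independent evidence, such as a strong motif at its summit that is uncommon in random, equally sized stretches of the interval. The rest get recorded as unresolved.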